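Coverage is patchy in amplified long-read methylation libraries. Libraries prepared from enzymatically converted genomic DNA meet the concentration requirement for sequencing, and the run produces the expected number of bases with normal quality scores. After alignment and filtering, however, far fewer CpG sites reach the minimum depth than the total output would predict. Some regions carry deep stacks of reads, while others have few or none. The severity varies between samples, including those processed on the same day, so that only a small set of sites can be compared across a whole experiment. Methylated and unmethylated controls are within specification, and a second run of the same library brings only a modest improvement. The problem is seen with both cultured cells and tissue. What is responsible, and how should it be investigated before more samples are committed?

The likeliest cause is low library complexity. Too few long molecules survive conversion and cleanup, and PCR copies them until the concentration looks adequate. Conversion controls cannot detect this, and resequencing mostly rereads the same molecules. Variable bead losses would explain the differences between samples.

Amplification bias, favouring short fragments or particular base compositions, comes next. Less likely is loss of converted reads during alignment or filtering.

Start with the existing data. Mark duplicates by both alignment ends, allowing a few bases of tolerance, and plot unique molecules against subsampled reads. Stacks with shared ends at different loci in each sample, with an early plateau, indicate a bottleneck. Staggered reads favouring the same regions across samples and tracking GC content indicate bias. Gaps that appear only after filtering call for revised thresholds or conversion-aware alignment settings.

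Then run one good DNA in duplicate at the current input and fivefold more, within kit limits. Measure recovery at each cleanup, avoid overdrying beads, and use qPCR to stop amplification before plateau. If you denature before deamination in the standard 20% formamide at 85°C, also test about 67% at 80°C for 10 minutes on a split sample with equal PCR cycles. This raises yield at low input and may improve complexity, probably because fewer long strands break. For bias, compare uracil-tolerant polymerases and lengthen extension. Judge success by CpGs covered after deduplication at matched depth, ideally using molecular identifiers.

Remake poor libraries from source DNA. If complexity stays low, use native nanopore sequencing where DNA is plentiful, or targeted or short-read enzymatic sequencing where it is scarce.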